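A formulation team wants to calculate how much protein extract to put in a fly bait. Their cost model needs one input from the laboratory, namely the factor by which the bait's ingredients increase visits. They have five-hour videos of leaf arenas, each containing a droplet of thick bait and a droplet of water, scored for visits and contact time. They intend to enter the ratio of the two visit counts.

The water droplet lacks both the ingredients and the bait's lasting body, so this ratio mixes two effects.

As a simple model, write expected water visits as k, reflecting activity in that arena. Let a persistent, moist object multiply visits by p, and ingredients multiply them by f. Expected bait visits are then kpf, giving:

bait / water = pf.

The cost model needs f. Yet foodless gel can draw several times the visits that water does, so this ratio can be large even when f = 1.

To cancel p, put the bait opposite an equal volume of plain agar that stays raised throughout, randomising sides:

bait / agar = kpf / kp = f.

In other arenas, agar against water measures the response to the blank itself. Do not divide the old ratio by that result, because a droplet's appeal shifts with its neighbour.

Estimate bait / agar directly, with a confidence interval using arenas as replicates, and treat contact time separately. The cancellation is approximate, since why flies visit agar is unknown and the evidence covers one strain. The resulting input describes close-range visits and cannot establish field performance.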